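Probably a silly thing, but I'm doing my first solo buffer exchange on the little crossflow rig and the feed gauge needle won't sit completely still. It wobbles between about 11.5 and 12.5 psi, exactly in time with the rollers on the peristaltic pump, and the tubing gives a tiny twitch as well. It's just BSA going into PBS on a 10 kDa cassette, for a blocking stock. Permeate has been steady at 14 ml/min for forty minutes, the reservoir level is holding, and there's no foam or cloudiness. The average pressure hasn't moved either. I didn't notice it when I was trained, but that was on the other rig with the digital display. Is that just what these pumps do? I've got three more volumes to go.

Yes, that's just what peristaltic pumps do. Each roller pushes a small slug of liquid along and then lifts off the tubing, so the pressure pulses and the tubing twitches in time with it. Half a psi either side of 12 is a small, normal ripple. The other rig very likely did the same, but digital displays usually average the signal, so you wouldn't have seen it.

Steady permeate, stable average pressure and a clear reservoir at a constant level are exactly what you want, so carry on with the same settings. At 14 ml/min, each 100 ml of permeate takes about seven minutes, which lets you estimate your finish time. Check that you have enough PBS for the last three volumes plus a rinse, and keep the return line below the liquid surface so the BSA doesn't foam. You'd only need to step in if the average pressure climbed steadily, the permeate slowed markedly, or the tubing started creeping through the pump head.

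When you finish, close the permeate line, open the retentate valve and recirculate gently for a few minutes before collecting, to lift protein off the membrane. Then chase with about one hold-up volume of PBS, since a small rig can keep a surprising share of your stock in its tubing. A 1 mg/ml BSA solution reads about 0.67 at 280 nm in a 1 cm path if you want to check the concentration. Clean the cassette straight afterwards, before anything dries on it.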